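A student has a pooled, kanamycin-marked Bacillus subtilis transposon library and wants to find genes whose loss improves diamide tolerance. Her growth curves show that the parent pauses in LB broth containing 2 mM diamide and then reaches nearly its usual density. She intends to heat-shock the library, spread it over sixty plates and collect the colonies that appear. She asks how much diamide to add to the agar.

The 2 mM figure describes a crowd recovering together, whereas each colony must start alone.

Diamide is consumed when it reacts with thiols. If cells at density n each remove it at a roughly constant rate q, the broth concentration follows C(t) ≈ C₀ − qnt. Growth resumes at a tolerable concentration C*, so:

delay ≈ (C₀ − C*)/(qn).

Recovery is therefore possible even when C₀ far exceeds C*. On agar, diffusion replaces what an isolated cell removes, so a colony requires a starting dose near or below C*. This explanation is likely but unproven, and heat shock and kanamycin may contribute.

It follows that she must measure the plate dose directly, expecting something near one tenth of the broth dose. She should pour fresh kanamycin plates with 0, 50, 100, 200, 300 and 400 µM diamide, use the screen's pretreatment and inoculum, and choose the dose giving discrete colonies without satellites after 40 hours at 37 °C. The steps must be close, because half the right dose can admit satellites and double can leave plates empty.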